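When a score responds to an incidental trait, groups that differ in that trait can seem to differ in the property under study. In fruit fly guts, the cell-death blocker DIAP1 can enlarge stem cells, for unknown reasons. Bigger cells have more ruffled outlines, so enlargement can pass for a shape defect unless cells of similar size are compared.

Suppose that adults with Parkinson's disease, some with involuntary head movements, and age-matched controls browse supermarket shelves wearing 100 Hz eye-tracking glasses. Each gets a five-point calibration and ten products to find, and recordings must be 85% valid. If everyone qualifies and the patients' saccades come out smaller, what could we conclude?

These groups may differ in how well they are recorded, which could itself move the score.

| Role | Fly gut | Supermarket |
|---|---|---|
| Condition | DIAP1 | Parkinson's disease |
| Incidental trait | Cell size | Tracking gaps |
| Score | Outline shape | Saccade amplitude |

A saccade, the eye's jump between targets, spans only a few samples, so gaps may clip it and exaggerate a real reduction. For these glasses, that is a suspicion to test.

Even mostly sub-1% losses can undermine a comparison if they are unequal. Check that the groups overlap in loss, then report fits with and without percent invalid samples as a continuous covariate. Do so even if the disease causes the gaps, since a clipped saccade is still mismeasured. A difference that survives is robust to data loss. One that fades may be real, but cannot be separated from tracking quality.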